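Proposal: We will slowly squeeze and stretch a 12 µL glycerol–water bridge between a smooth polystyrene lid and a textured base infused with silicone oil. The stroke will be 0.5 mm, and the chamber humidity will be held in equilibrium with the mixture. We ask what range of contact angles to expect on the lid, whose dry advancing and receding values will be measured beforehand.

Review: Evaporation is the obvious concern in a slow experiment, but the matched humidity takes care of it. More important is that an untextured surface is in liquid contact with a lubricated one. Lubricant can spread across the connecting liquid, and wherever it fails to form a continuous film, it may leave a rim that grips the edge. If the lid acquires such a rim, its dry values will underpredict the range.

Transferred oil need not lubricate. On methylated glass it roughly doubles the range and abolishes the plateaus, probably by ridge pinning, while the infused end does the sliding. Polystyrene may do likewise, but the evidence covers only that one coating, so promise no number yet. Estimate the oil's own angle on the lid, and cycle a sessile drop's volume there before and after oil arrives. If the range widens, predict a sloping angle loop with a nearly fixed radius, and test this by tracking both ends of the bridge.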